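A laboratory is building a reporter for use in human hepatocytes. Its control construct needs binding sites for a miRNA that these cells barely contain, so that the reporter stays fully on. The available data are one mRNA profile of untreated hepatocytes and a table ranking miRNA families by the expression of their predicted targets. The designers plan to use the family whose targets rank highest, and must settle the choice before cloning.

Within a single profile, target expression tracks miRNA abundance only on the low side. Depressed targets suggest a plentiful miRNA, whereas elevated targets indicate no detectably greater scarcity than ordinary ones. Elevated sets tend to carry long, GC-poor 3′UTRs, so their rank may come from gene properties.

The designers should therefore discard families with depressed targets and treat all others as equal candidates. Because even an abundant miRNA can leave no signature, they should measure several candidates by RT-qPCR in these hepatocytes and clone sites for one confirmed to be scarce.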